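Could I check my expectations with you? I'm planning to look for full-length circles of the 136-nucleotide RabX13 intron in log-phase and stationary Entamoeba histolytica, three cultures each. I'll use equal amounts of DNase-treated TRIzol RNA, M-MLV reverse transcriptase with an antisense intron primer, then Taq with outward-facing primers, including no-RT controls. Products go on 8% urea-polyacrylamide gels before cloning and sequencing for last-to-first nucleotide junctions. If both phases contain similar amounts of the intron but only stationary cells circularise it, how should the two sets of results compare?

Your outward-facing primers should give a product only when the cDNA connects the downstream part of the intron to its beginning. A circle provides that connection, while linear intron and pre-mRNA ordinarily don't, so similar total amounts of intron needn't give similar signals.

One alternative is that M-MLV reaches the 5′ end of a linear intron and jumps to a 3′ end, creating a junction in the cDNA. To mislead you, it would have to land repeatedly on exactly the last nucleotide, and do so preferentially in stationary samples. Switching is inefficient, favours matching sequences and often leaves variable junctions, and both phases supply similar amounts of intron. It might yield an occasional odd clone, but is unlikely to produce a reproducible, precise, phase-specific product. Your no-RT controls won't test this, although a linear synthetic intron added to log-phase RNA would.

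Lariats are a more likely source of background, because reverse transcriptase can occasionally cross the 2′–5′ branch. Those products join the branch point to the first nucleotide, lack the intron's tail and often carry a substitution at the branch. They could run fairly close to the circle product, but your denaturing gel and especially your sequencing will distinguish them.

I'd therefore expect all three stationary cultures to give an RT-dependent product whose clones join nucleotide 136 directly to nucleotide 1. Its length should be 136 nucleotides minus any gap between the primers' 5′ ends, possibly with fainter products in 136-nucleotide steps from copying around the circle. Log-phase cultures should lack that product, showing either nothing or a shorter lariat band, and the no-RT lanes should be blank. That contrast in sequenced junctions would support circularisation specific to stationary phase.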